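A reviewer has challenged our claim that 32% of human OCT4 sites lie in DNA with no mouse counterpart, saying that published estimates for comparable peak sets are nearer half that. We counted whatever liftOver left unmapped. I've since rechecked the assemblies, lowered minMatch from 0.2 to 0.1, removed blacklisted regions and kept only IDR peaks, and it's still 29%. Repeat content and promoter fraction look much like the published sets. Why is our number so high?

Probably because liftOver alone overestimates non-alignable sequence. Each alignment pipeline misses regions that others find, and lowering minMatch can't recover what the chains lack.

First recount with grep -vc '^#' and confirm that mapped plus unmapped equals your input, since liftOver's comment lines make wc -l double the count. Tally those comments too. "Deleted in new" only means those chains lack the interval, while partially deleted, split and duplicated intervals have some alignment and shouldn't count. Lifting summits reduces these ambiguous cases.

Then query your peaks against an independently built multispecies alignment, such as Ensembl EPO, on matching assemblies. Accept any peak with at least one base aligned to a mouse base, and call peaks non-alignable only when both sources fail. The drop could be large, but measure it. Some rescues may be false, so spot-check flanking gene order and try a stricter cutoff.

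Run one published peak set through your original script too. About 30% points to method or definition, while 15% suggests a real difference. Either way, write "not alignable by either method", since failure to align doesn't prove absence.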